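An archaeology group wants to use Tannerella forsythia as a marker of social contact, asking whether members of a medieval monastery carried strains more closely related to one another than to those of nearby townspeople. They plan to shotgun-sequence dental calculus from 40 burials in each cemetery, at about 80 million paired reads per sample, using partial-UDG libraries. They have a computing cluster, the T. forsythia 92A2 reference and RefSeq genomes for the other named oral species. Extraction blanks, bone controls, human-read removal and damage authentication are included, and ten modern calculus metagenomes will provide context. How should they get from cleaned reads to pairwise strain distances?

A variant call from calculus records that short fragments aligned to a position in 92A2 and carried a different base. The group wants it to mean that this person's T. forsythia differed there. That requires the fragments to be old, the base to be undamaged and the source organism to be T. forsythia. Blanks, bone controls and damage authentication address the first requirement, and partial UDG treatment with end trimming largely handles the second. None establishes the third, because a related oral bacterium is just as ancient and just as absent from the blanks.

Competitive mapping helps only if the true source, or something close to it, is among the competitors. The mouth contains unnamed Tannerella lineages that a collection of named species omits, and medieval mouths may have held others. Their conserved fragments can align to 92A2 with high mapping quality simply because nothing better is offered. Where they outnumber the target, their bases become the consensus. Two people rich in the same relative would then appear to share a strain, so a monastic diet or different gum health could mimic social contact. Greater depth would not remove this bias, and modern samples could share it.

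I would therefore expand the mapping panel with unnamed Tannerella isolate and metagenome-assembled genomes, including any good assemblies from these samples, grouped by species. Map competitively, remove duplicates, trim damaged ends and keep reads that clearly favour T. forsythia. Call bases in its single-copy core, excluding mobile and recombinant regions, at about fivefold depth or more and 90 percent agreement.

Because that panel may still be incomplete, examine each sample's read mismatches, coverage evenness and mixed alleles before computing distances. Mask loci where divergent reads pile up, and drop samples with genome-wide mixture, whether from relatives or multiple strains. Retain those showing even coverage and one dominant genotype. For these, divide pairwise differences by jointly callable sites, and compare distances within and between cemeteries by permuting burial labels.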